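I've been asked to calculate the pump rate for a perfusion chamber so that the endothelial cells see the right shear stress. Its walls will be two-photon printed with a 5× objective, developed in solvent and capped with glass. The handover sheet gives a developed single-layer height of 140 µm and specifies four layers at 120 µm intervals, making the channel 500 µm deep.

Shear scales roughly with inverse depth squared, and I can't trust that depth yet. Overlapping layers may shrink or detach during development, and single layers can overstate usable spacing roughly fivefold. That factor may differ for our resin, so I'll develop 500 µm blocks spaced at 10–120 µm and inspect their profiles. I'll adopt the widest interval that reliably gives sound blocks near target height, then calculate flow from measured walls. A heavier exposure is unlikely to mend wide intervals, so any time savings must come from quicker scanning.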